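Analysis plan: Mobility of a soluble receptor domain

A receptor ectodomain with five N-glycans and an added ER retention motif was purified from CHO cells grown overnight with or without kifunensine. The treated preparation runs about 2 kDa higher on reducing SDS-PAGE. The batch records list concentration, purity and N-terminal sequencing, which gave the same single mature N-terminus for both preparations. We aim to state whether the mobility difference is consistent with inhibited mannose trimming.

Such shifts usually arise from retained mannose, although a slowly cleaved signal sequence can add a comparable 2–4 kDa. That is the suspected, unproven reason why overexpressed EDEM1 can still migrate slowly after prolonged kifunensine treatment and deglycosylation. Here both preparations begin at the same mature residue, so signal retention is excluded.

We will therefore interpret the gel in the usual way. Five glycans retaining one to four mannoses of 162 Da each predict 0.8–3.2 kDa. We will report the 2 kDa increase as consistent with inhibited trimming.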